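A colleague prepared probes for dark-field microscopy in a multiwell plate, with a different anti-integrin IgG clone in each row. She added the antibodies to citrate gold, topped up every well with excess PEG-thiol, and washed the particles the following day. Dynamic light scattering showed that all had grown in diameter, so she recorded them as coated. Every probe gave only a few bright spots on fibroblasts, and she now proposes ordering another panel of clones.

Readings like these arise because light scattering responds to any added shell, including PEG alone, while specific spots require antibody that stays on the gold. Her wells may all contain essentially the same PEG-coated particle. Simply adsorbed IgG can become undetectable after overnight excess thiol and washing, even when applied first at low coverage. The thiol probably competes it away, whichever instrument reads the result.

Before replacing the clones, she should change their attachment. Each should react with a 2.5-fold molar amount of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate at pH 8.6, overnight at 4 °C. It then gets two cold hours with bare gold, followed by her usual backfill. This sulfur linkage should preserve around half of the antibody.

Published experience is mixed, so she should verify the explanation with linked and unlinked versions of one clone. After DTT stripping and heating in SDS, a fluorescently stained gel with native and PEGylated standards will show what each retained. Once loading is confirmed across the panel, she can rank the clones on fibroblasts against PEG-only gold.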